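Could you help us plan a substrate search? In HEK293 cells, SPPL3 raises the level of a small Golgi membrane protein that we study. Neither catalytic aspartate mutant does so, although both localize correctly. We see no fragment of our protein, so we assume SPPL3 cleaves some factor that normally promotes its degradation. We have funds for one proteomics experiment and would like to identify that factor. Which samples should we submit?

Hold the samples until you know that anything has to be cleaved. Catalytic aspartates can also help a protease bind and protect an intact partner. If SPPL3 does that, both mutants would fail just as you describe, and your proposed factor need not exist. This behavior is documented for one pair involving SPPL2c, and its frequency is unknown, so test it directly.

1. Make the decisive reagent, an inactive SPPL3 that retains both aspartates. Try several substitutions in the PAL motif, and choose one with normal expression and Golgi localization but no detectable cleavage.

2. Express your protein with vector, wild type, each aspartate mutant, and the PAL mutant. Include an active variant altered near an aspartate to control for local disruption. Assay every construct on a known substrate, such as GnT-V.

3. Using normalized protein levels, calculate R = (mutant − vector)/(wild type − vector). Give a confidence interval from independent transfections, since a nonsignificant difference from wild type does not show equivalence.

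4. Immunoprecipitate your protein and divide the accompanying SPPL3 signal by the amount of your protein recovered. Use a related protease in the same compartment to check specificity.

5. Let those results decide the spending. If any inactive mutant gives R near one, drop the search, because the increase needs no cleavage. Retention by the PAL mutant, with binding lost in the aspartate mutants, points to protection at the active site. If all inactive mutants bind but lose the effect, go ahead and submit vector, wild-type, and PAL-mutant samples. If all lose binding too, try other substitutions first.

6. If protection is favored, ask whether your protein blocks substrate cleavage by SPPL3 but not by the relative. That would support active-site occupancy, though not necessarily inhibition at natural levels.

7. Whichever way it falls, measure mRNA and ideally turnover, then examine the endogenous protein in SPPL3 knockout cells.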